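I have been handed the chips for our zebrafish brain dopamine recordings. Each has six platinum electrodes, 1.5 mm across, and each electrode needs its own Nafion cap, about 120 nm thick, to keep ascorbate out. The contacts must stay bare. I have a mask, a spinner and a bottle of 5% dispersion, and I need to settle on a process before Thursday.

Liftoff will do, but what must the resist wall stand above? Diluted with five parts isopropanol, my dispersion is about 0.3% solids by volume. Dividing 120 nm by 0.003 gives 40 µm of liquid. Our everyday 1.2 µm resist, though ten times the finished cap, would stay submerged until late in drying. That could leave one sheet that drags the caps away. Deep wells should let each cap separate while it can still flow.

I will therefore pattern 15–20 µm of AZ 4620. I will spin the diluted Nafion at 750–1000 rpm for 3–10 seconds and cure it for 20 minutes in a 120 °C convection oven.

A spare chip goes first, to establish a solvent, soak time and agitation that strip the baked resist. On it I will measure cap thickness, look for rims and count lost or joined caps. If Nafion bridges the walls, I will deposit less before considering thinner resist. That check matters because the recipe rests on one laboratory's experience, and the minimum workable height is unknown.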